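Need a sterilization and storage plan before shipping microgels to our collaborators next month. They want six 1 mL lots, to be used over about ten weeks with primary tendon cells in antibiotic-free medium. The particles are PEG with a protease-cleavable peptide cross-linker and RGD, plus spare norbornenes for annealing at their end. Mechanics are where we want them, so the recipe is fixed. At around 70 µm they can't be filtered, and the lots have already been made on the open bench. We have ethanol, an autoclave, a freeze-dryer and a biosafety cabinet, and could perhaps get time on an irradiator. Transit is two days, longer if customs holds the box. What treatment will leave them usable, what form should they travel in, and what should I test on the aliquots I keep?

I'd treat them with 70% ethanol, wash aseptically, and ship them chilled in sterile PBS. The peptides and norbornenes should tolerate this well. However, ethanol won't kill spores or remove endotoxin, so start a trial aliquot now to allow for a 14-day sterility test.

In the cabinet, exchange the particles twice into ten volumes of filtered 70% ethanol and rotate overnight at 4 °C. Move them to fresh sterile tubes and wash five times in ten volumes of endotoxin-free PBS, allowing 15 minutes each, then let them reswell overnight.

Ship each lot as a roughly 50% slurry in sealed screw-cap tubes, ideally one per experiment. Use refrigerated packs and a temperature logger, and mark the box "do not freeze." A few days at room temperature in customs should be harmless. Your collaborators should store them at 4 °C in the dark.

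Keep identically treated aliquots for these checks:

- Culture samples from every lot in tryptic soy and thioglycollate broths for 14 days, plus their antibiotic-free medium.
- Measure endotoxin with a spike recovery control, aiming below about 0.5 EU/mL, since it can alter tendon cell behavior.
- Compare diameter, annealing and scaffold modulus before treatment, afterward, and at five and ten weeks. Include a tube left at room temperature for a week.
- Confirm cell attachment, viability and collagenase digestion once after treatment.

Growing diameter is your early warning of degradation, particularly if your norbornene is ester-linked. If that appears, try freeze-drying in sterile vented tubes, checking that size and modulus recover on rehydration.

If anything grows, the safest fallback is remaking the same recipe in the cabinet from 0.22 µm filtered solutions. Irradiation, typically 25 kGy, could rescue the existing lots, but test it first because it can change cross-linking and consume norbornenes. Skip the autoclave, which risks hydrolyzing the network.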